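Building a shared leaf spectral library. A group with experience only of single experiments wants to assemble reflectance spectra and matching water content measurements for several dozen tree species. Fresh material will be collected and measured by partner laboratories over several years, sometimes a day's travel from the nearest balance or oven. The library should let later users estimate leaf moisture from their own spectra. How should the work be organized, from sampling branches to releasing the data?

Start with one written protocol and a curator, and pilot it on three species at every laboratory. Circulate reference materials annually, and overlap species between partners so laboratory and species effects can be separated.

Even within one spectrometer model, different mirrors or gratings can offset 970 nm water indices despite white referencing. Check yours side by side on the same leaves, fresh to dry, during the pilot and before retiring any configuration. Correct any offset to one reference instrument, verify on separate leaves, and test other bands individually.

Aim for at least five trees per species, covering sun and shade leaves, sites and seasons. Bench-dry extra leaves in stages to widen the moisture range, labeling them separately.

Fresh mass and spectrum must describe the same leaf at the same moment. Transport branches sealed, cool and dark, then weigh, measure reflectance and reweigh within minutes. If you need field moisture, seal separate leaves in preweighed bags at the tree. Use a leaf clip with a black background and frequent white references, ideally covering 400 to 2500 nm. Scan fresh area, then dry at 70 °C to constant mass, usually 48 to 72 hours.

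Barcode each leaf and record its tree, instrument, optics, processing settings, operator and storage time. Check uploads as they arrive, while mistakes are still fixable.

Agree on licensing and authorship before collecting. Release versions with a DOI, including raw spectra, corrections, masses, areas, and water per unit area and dry mass. Supply a baseline partial least squares model, tested by withholding whole laboratories and species, because random splits flatter the accuracy that outside users will get. Advise them to check it on about 20 leaves of their own.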